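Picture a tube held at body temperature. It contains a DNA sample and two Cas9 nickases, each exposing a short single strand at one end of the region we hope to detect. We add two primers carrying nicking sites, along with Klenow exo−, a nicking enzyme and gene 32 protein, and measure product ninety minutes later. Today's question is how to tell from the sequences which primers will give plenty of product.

Product builds exponentially when each primer copies the strand its partner made. But that strand apparently ends where Klenow runs into the other Cas9, short of the flap sequence. Only the primer's 3′ overhang, lying between the sites, can grip it, while gene 32 protein works against the grip. An overall Tm can flatter this pairing by tens of degrees. So cover up the tail and flap segment, and lengthen what remains until its nearest-neighbor Tm passes 50 °C. That number comes from experience, and you can check it by varying the length.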